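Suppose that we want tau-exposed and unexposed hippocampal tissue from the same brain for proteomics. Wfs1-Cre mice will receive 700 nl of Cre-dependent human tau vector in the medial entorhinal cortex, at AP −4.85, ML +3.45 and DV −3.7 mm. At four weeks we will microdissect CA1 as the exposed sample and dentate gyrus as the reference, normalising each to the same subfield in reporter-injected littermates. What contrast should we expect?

The subfields naturally differ in their proteins, but normalising each to its littermate counterpart takes care of that. Less secure is the use of one marker to decide which tissue is exposed. Markers earn their reputations in limited surveys, and populations outside those surveys may carry them too. In Listeria typing, for instance, a PCR pattern taken to mean one serotype also occurs in certain strains of two others, inflating its count.

Here Wfs1 is taken to mean "projects to CA1". That serves dorsally, but deeper Wfs1 neurons may include stellate cells that supply the dentate, an explanation still unproven. If the reference receives tau, responses common to both subfields will tend to cancel, and a dentate response could be reported as an opposite change in CA1.

The destination of tau in Wfs1-Cre mice does depend on injection depth. At DV −3.7, expect dentate spread and weaker CA1 labelling, so the intended contrast in exposure will shrink or even reverse. Use DV −3.3 at the same AP and ML, where spread favours CA1 and little reaches the dentate. Before collecting samples, pilot both depths with a Cre-dependent reporter and see where the axons end. From each experimental brain, reserve sections to map the injection's ventral extent and stain both subfields for human tau. Never pool lysates from dorsal and ventral placements.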